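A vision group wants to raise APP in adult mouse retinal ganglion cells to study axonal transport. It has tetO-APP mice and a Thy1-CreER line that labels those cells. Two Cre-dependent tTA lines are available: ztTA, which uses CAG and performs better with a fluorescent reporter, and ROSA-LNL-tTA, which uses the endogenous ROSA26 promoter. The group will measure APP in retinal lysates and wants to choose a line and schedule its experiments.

**Question 1. Which line should the group try first, and what should it expect?**

It should try ROSA-LNL-tTA, because the most similar complete cross is a better guide than promoter strength or reporter efficiency. With neuronal CreER and tetO-APP, this converter brings forebrain APP to about two or three times normal, while ztTA can add nothing detectable. Multiplying the ROSA-LNL-tTA level by ztTA's reporter advantage assumes that every step works in the new animals. If one does not, the transgene stays off. The schedule must therefore allow for no expression with either line in this untested tissue.

**Question 2. What should happen before the colony grows?**

The group should breed five sets of about four mice: nontransgenic, responder only, converter plus responder, and heterozygous triples with and without tamoxifen. It should induce at about eight weeks and collect retina and cortex two weeks later. The reference regimen is 180 mg/kg intraperitoneally on five consecutive days. This can be lethal, particularly in older mice, so tolerability needs its own pilot.

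The first blot uses human-specific 6E10 and a known positive lysate to establish whether transgenic protein exists. The second uses Y188, with standards covering 0.5–4 times endogenous APP. For each tissue, fold expression equals the sample's APP/GAPDH divided by the mean nontransgenic APP/GAPDH. Leak is judged from APP in untreated triples, since a Cre reporter can leak differently.

**Question 3. How should a retinal value near 1 be interpreted?**

It means no measurable increase. Ganglion cells make up little of the retina, so the group should stain sections for human APP before declaring failure. If sections and cortex are also negative, it should test stop-cassette excision and tTA transcripts, or change converters. The preference for ROSA-LNL-tTA comes from brain work in a single laboratory, and a colony defect in ztTA remains possible. Piloting both lines would settle the choice for retina.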